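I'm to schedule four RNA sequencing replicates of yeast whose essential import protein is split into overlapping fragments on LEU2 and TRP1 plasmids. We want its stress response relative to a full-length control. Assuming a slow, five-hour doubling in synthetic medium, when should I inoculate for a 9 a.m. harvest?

I'll be multiplying stressed cells before measuring their stress, so any that escape will become overrepresented. I remember that integrated HIV reporter copies dwindle in dividing T cells, probably because cells expressing them get outgrown. My escapers would have rebuilt the gene, probably by recombination, and would dilute the stress signature in every replicate.

So the timetable can't include a quick rich-medium starter. Essentiality won't hold both plasmids, and one nonselective night can restore full-length protein. I'll omit leucine and tryptophan at every stage, for the control too. Going from OD600 0.1 to 0.8 takes fifteen hours, so I'll inoculate at 6 p.m. I'll blot a portion of each split culture and sequence only those without intact protein.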